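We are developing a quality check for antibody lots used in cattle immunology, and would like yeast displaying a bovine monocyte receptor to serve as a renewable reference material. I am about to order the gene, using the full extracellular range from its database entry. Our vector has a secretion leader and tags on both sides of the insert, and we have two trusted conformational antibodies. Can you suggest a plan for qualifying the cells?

The usual approach is to order that one insert and assume it will display normally, but the database range marks membrane topology and may run past the folded domain. Roughly a dozen hydrophobic residues next to the membrane can be enough to depress both tags strongly and leave conformational staining near background. A retained native signal peptide can be harmful too. You could then wrongly blame the receptor's fold or reject a good antibody lot.

Start by laying the range over a known or predicted structure. Mark hydrophobic segments outside the fold at either end, and consider exon junctions as places to cut. Leave in structural cysteines and every epitope your lots must recognize. Omit the native signal peptide by default.

Next, order versions with and without each marked segment. This comparison matters most, because the effect has been shown for only one protein and the proposed cause, aggregation with retention inside the cell, has not been tested directly.

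Grow three independent inductions and stain for both tags and with both trusted antibodies. Be prepared for faint untrimmed samples, and choose voltages using a separate bright display control.

For each stain, divide the geometric mean by the trimmed version's value. If both tags are down, less protein is displayed. If antibody binding is down further, folding is probably worse as well. If only the C-terminal tag disappears, suspect truncation.

Then verify the folding readout. Hold cells for ten minutes at several temperatures between about 45 and 75 °C, cool them, and confirm that binding declines. Adopt the construct with the strongest conformational binding and display.

Trimming may rescue only display if the domain is also unstable. In that case, mutagenize the trimmed insert at about three nucleotide changes per gene and sort on binding relative to display. Before using a variant as your reference, test it with an antibody not used for sorting, a heat denaturation curve, and size-exclusion chromatography of its soluble form.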